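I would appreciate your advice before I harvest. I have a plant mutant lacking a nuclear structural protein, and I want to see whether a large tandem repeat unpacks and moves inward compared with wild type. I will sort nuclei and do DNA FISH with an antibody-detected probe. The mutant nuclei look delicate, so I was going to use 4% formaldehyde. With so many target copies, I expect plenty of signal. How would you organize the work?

The amount of fixation that a FISH signal tolerates can depend on genotype. A mutant may go dark under conditions that leave wild type bright, however plentiful the repeat, so I would replace your 4% with a starting concentration of 0.1%.

Make that by bringing 250 µL of 16% formaldehyde to 40 mL with buffer. Prepare 0.3% and 1% as well, and vacuum-infiltrate both genotypes in each for thirty minutes at the same temperature.

After hybridization, record what proportion of intact nuclei have signal, including weak, spread-out signal. Settle on one concentration that preserves DAPI outlines and detects the locus well and about equally in both. Should the mutant show nothing, probe spreads fixed in 3:1 ethanol and acetic acid. If they light up, the target is there and you should try reducing fixation.

To address fragility, compare nuclear dimensions before and after hybridization, and verify the normal wild-type pattern. Then measure volume and edge distance under matched fixation, reporting detection rates too.

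Treat 0.1% as provisional, since its support is qualitative and confined to one Marchantia repeat.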